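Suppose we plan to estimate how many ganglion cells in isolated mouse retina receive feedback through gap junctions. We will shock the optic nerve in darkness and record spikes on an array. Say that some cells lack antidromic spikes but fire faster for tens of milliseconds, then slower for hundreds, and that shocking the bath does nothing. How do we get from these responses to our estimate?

Test excitation and suppression separately with a gap-junction blocker before counting either. For each phase, define R as firing rate minus baseline. R contains everything the shock does, so the coupling-dependent part is R(control) − R(uncoupled). Counting the whole response assumes that the second term is zero, which neither missing antidromic spikes nor an ineffective bath shock establishes. In isolated retina, excitation can survive a blocker that removes suppression, so check in mouse. Record the same cells before and during 100 µM meclofenamic acid, confirm uncoupling, and consider coupling for whichever phases vanish while baseline firing and the array's antidromic spikes persist.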